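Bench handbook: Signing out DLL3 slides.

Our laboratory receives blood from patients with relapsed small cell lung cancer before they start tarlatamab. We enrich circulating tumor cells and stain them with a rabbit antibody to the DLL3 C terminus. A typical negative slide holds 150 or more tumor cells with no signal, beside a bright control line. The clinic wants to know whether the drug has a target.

Writing "target absent" could misclassify a responder. Limited evidence suggests that splicing can alter DLL3's tail while sparing tarlatamab's extracellular binding site.

1. Report "cytoplasmic epitope not detected," because control lines cannot reveal patient splicing.
2. Stain an unpermeabilized pretreatment aliquot for the extracellular domain, because the drug binds there.
3. Sequence the transcript's tail-encoding region beside a positive control, because total counts hide isoforms.
4. Combine the findings. Surface staining with altered splicing supports a false negative, while two negative stains with scant transcript support low expression.

These checks lack clinical validation. Never deny treatment on the stain alone.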